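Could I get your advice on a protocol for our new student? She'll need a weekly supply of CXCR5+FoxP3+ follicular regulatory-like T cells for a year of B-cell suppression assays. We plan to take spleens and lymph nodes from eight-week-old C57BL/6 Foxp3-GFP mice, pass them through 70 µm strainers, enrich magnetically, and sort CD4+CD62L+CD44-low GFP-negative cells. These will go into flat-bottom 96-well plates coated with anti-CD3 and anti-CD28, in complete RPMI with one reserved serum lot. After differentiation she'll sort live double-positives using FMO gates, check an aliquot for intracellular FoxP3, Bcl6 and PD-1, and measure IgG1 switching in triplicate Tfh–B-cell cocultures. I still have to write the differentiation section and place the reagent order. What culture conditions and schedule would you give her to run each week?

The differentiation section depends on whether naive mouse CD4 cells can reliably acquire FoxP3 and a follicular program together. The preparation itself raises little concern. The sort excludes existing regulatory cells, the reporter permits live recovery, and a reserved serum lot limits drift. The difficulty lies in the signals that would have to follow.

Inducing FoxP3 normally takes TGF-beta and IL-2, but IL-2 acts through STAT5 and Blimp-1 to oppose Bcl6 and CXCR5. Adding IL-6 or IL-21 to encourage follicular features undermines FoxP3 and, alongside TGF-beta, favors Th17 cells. The question is therefore whether either addition is needed. Signaling principles do not settle it. What has been found experimentally with naive mouse cells is that TGF-beta given at activation induces CXCR5 as well as FoxP3, with endogenous IL-2 enough to support one without blocking the other.

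If she followed the familiar recipes, added IL-2 would give mostly ordinary Tregs. IL-6 plus IL-21 would give an encouraging wave of double-positives around day 1.5, then almost no FoxP3 by day 3.5. Applying them after Treg induction would give CXCR5-positive cells that mostly lack FoxP3. She could easily blame the sort, or decide that naive cells cannot make this population, when the additions were responsible.

Each week, she should seed 40,000 cells in 200 µL on wells coated with anti-CD3 and anti-CD28 at 2 µg/mL each. Add only TGF-beta, starting at 5 ng/mL, and anti-IFN-gamma and anti-IL-4, at 10 µg/mL each, from the outset. Neither add nor neutralize IL-2, and sort on day 3.5. Expect roughly 40% double-positives, but confirm that on the first plate with your planned stains, since the evidence across labs is thin.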